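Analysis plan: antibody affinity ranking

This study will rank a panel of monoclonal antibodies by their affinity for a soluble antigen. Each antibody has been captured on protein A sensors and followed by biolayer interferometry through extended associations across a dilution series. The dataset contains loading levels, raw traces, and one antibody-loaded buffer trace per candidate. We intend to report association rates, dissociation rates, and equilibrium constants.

Ranking will wait until each pair is checked for antigen-induced release from protein A. Buffer references miss this loss, which can offset binding and imitate equilibrium however stable they look.

We will follow matched loads for up to two hours in the top antigen concentration, irrelevant protein, and buffer. A raw decline steeper than the reference's, seen only with antigen, will flag release. Flagged candidates will be ranked using covalent immobilization. Other long-run constants will also require covalent confirmation. No candidate will stand in for another, even with identical constant regions.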